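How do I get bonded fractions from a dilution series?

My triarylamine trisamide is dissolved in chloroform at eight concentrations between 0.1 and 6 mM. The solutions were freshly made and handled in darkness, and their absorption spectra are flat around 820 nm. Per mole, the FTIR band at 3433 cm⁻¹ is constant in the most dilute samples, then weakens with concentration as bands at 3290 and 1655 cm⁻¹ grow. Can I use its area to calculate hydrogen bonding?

Calculate α = 1 − A/(cℓε) at each concentration and report it as your estimate of bonding. Here A is the free N–H area, c the total concentration, ℓ the path length, and ε the integrated molar absorptivity from your dilute plateau.

This number becomes merely an upper bound after photo-oxidation, when radical cations and the neutral molecules associated with them also lose free N–H absorbance. Your solutions stayed dark and lack the 820 nm radical band, so that cause is absent. The usual reading holds, and your growing bands support it.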